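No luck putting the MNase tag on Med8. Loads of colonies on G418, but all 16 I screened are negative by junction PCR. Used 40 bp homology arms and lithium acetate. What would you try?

I'd switch to longer homology arms, after a quick check that the colonies and the screen are trustworthy. With 40 bp arms, off-target integration can easily outnumber correct events. These are the causes I'd consider, in order.

1. The cassette went elsewhere. This is especially likely if the strain already has an MX marker, whose shared TEF promoter and terminator offer far more homology than your arms. Check whether the colonies lost that marker. Add 300 to 500 bp flanks by fusion PCR, transform about 1 µg, and recover for three to four hours in YPD.

2. The junction PCR is failing. Amplify across the MED8 stop codon with two genomic primers, including the parent as a control. A wild-type band means the locus is untagged, assuming a haploid. If the parent amplifies and a colony doesn't, you may have an insertion, so extend long enough for the whole cassette. If nothing amplifies, use cleaner DNA, such as a lithium acetate/SDS prep.

3. The colonies are background. Restreak them on fresh YPD with 200 µg/mL G418 beside the parent. If the parent grows, remake the plates, and if your colonies don't, pick only large ones after replica plating. Template carryover matters mainly if your plasmid replicates in yeast, in which case treat the product with DpnI and gel purify it.

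4. The design disrupts Med8. It's essential, so a damaging integration leaves only incorrect survivors. Confirm that the forward arm ends just before the stop codon and reads in frame into the linker. Med8-MNase has been used in published budding yeast ChEC work, so the fusion itself should be tolerated.

Do the spanning PCR and restreak first, since you may already have the strain. If long arms also fail, cut near the stop codon with Cas9, using a donor that destroys the guide site, or request the published strain. Sequence the junction and confirm the fusion by western before using it.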